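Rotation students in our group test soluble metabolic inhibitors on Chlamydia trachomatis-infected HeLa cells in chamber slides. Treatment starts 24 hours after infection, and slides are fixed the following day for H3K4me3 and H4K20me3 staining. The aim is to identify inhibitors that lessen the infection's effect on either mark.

Add inhibitors without changing the medium, and leave some infected chambers untouched.

1. Combine stock or solvent with about 100 µL from each chamber and return it, because a fresh feed at 24 hours itself weakens later hypermethylation.
2. Check vehicle chambers against untouched ones, since you cannot assume that dosing preserved the phenotype.
3. Refeed a separate set without additives to measure what replacement costs.
4. If replacement is unavoidable, treat inhibitor and vehicle chambers alike. That keeps their comparison fair, but only the untouched chambers will expose the lost signal.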